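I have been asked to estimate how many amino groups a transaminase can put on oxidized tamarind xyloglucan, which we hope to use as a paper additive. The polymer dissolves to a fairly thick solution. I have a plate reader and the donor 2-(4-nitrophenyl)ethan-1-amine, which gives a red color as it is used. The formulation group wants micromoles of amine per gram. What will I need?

The color is a precipitate, so I can't treat it as a dissolved dye. Shaking the plate inverted deposits it on clear adhesive film as a transparent layer.

I'll combine polymer and enzyme in 200 µL of 50 mM HEPES, pH 7.5, with 10 mM donor and 20 µM pyridoxal phosphate, then shake film down at 37 °C and 600 rpm. I'll read upright at 440 nm, averaging nine spots per well. The original seal stays on, since mixing and resealing would bin my signal.

Pyruvate standards, fully reacted over 24 h, give a nearly straight line from 0.1 to 1.0 mM. Within that range, mM product divided by g/L polymer, times 1,000, gives µmol/g.

Gelling galactomannan keeps some color off the film, so my thick xyloglucan needs checking. On a spare plate I'll peel and rinse the endpoint film, then read film and liquid separately, subtracting transaminase-free blanks. If samples leave a much larger share in the liquid than standards, I'll calibrate in xyloglucan and verify the yield directly. Otherwise I'll use the pyruvate curve and send low yields for independent analysis.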